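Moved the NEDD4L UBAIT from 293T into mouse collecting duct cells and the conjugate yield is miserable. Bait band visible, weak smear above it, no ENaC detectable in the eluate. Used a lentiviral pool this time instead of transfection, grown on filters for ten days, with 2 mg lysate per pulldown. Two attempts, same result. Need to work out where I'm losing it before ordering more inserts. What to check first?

My best bet is too little bait, since a lentiviral pool usually expresses far less than transfected 293T and can silence during differentiation. Scarce, poorly extracted ENaC could compound that.

First, run equal protein from your 293T lysate beside the pool before plating and at day ten. Then follow one pulldown through input, pellet, flowthrough, eluate and stripped beads, blotting for tag and ENaC.

If bait is low, reselect or sort the pool, or transduce at higher multiplicity, and scale to 5 to 10 mg. If it fades on filters, harvest as soon as resistance plateaus.

If ENaC is missing from both input and pellet, check the antibody on kidney lysate and induce for 24 hours with aldosterone (1 µM for mpkCCD). This also induces SGK1, which inhibits NEDD4L binding, so compare a washout of a few hours.

If material stays in the pellet, lyse directly on the filter in 1% SDS with 20 mM NEM, then dilute tenfold into Triton buffer. Bait in the flowthrough calls for more resin. Elute at 65°C, since boiling can aggregate ENaC.

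If recovery is good but conjugates remain weak, try four hours of 10 µM MG132 plus 100 nM bafilomycin. If that helps and your fused ubiquitin is wild type, try K48R, which may protect conjugates from the proteasome. Failing that, coexpress all three ENaC subunits with your bait in 293T, alongside ΔGG, to establish that it can trap the channel.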